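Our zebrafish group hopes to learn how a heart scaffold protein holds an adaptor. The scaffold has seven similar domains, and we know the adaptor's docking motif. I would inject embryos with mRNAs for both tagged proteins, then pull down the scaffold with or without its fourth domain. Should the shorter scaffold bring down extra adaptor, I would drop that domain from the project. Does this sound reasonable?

Keep it for now. In COS-7 cells overexpressing talin1 and Caskin2, deleting talin1's R8 domain increases Caskin2 pulldown even though R8 binds it directly. That finding does not predict your embryos' result, but the same behaviour would cost you a real site.

Check that adaptor inputs match, divide recovery by captured scaffold, and include tag alone and an adaptor with its motif disabled. If binding persists or grows, survey the other domains as fragments. Above all, purify domain four and test it for motif-dependent binding before dropping it.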